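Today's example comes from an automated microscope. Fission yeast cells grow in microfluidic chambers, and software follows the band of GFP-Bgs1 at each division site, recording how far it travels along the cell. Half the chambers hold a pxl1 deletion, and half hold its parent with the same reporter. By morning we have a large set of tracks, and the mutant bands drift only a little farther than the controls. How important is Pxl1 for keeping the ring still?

Every track describes a cell whose septum-building enzyme has been modified, and that modification partly rescues pxl1Δ. With GFP-Bgs1, mutant rings slide less and septation improves. Control rings stay put anyway, so the strains look more alike, and collecting more tracks only makes a probable underestimate more precise.

Why might this happen? Rings without Pxl1 slide until primary septum appears, and Bgs1 makes that septum. A more stable or active enzyme might secure them sooner, although that is unproven. The fusion reportedly also helps an rng2 mutant lacking its IQ motifs.

So load four strains, parent and deletion with and without GFP-Bgs1, all carrying the same separate ring marker. Image about every three minutes from spindle appearance, and take the drift difference from the pair with untagged Bgs1. Comparing the pairs measures your own rescue, which matters because the evidence comes from a single construct.

Check the new marker against an untagged mutant by Calcofluor staining, and avoid Cdc15-GFP, which is lethal with pxl1Δ. Until then, say that Pxl1 contributes and that these GFP-Bgs1 movies probably understate how much.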